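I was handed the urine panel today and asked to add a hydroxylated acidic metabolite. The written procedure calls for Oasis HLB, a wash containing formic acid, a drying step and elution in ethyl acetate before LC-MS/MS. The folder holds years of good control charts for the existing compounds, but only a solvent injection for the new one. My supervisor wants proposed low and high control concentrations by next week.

My first thought was to borrow the old recoveries, but those charts only describe the old compounds. If the new hydroxyl is phenolic, this procedure could lose about nine tenths of the metabolite. HLB may bind it too tightly for ethyl acetate, though that explanation is unproven and the evidence is narrow. I will pencil in 10% and then find out.

I need HLB and a different polymer, such as Plexa, side by side. Each gets pooled urine as blanks, as three pre-extraction spikes and as three post-extraction spikes. I will take 100 times the pre/post area ratio as recovery. All the old compounds go in too, because a switch could cost me a polar neutral.

I should save the flow-through and wash, then elute again with methanol. Finding the metabolite in the saved fractions would mean weak retention, and finding it in the methanol would mean incomplete elution.

Stronger controls would do nothing for real specimens, so I will fix the sorbent or eluent first. Then I can check low-level precision and base my proposal on recovery times matrix factor, the latter being post-extraction spike area over solvent standard area.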